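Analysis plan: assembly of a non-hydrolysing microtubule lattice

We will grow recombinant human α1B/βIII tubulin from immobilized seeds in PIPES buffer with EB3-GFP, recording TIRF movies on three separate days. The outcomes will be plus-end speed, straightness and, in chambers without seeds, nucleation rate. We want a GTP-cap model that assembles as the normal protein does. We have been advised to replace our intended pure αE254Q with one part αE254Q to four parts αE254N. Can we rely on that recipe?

Yes. For this tubulin and these conditions, the mixture essentially restores wild-type growth, nucleation and straightness, and it yields mostly 13-protofilament microtubules. We will adopt it without a preliminary titration.

Our original choice would have biased every outcome. Pure αE254Q grows roughly 1.5 times as fast as wild type, nucleates close to three times as fast and is more curved in the presence of EB3. It also resists catastrophe and binds EB3 evenly, so those two features cannot serve as evidence of normal assembly.

Preparation. Each seeded reaction will contain 2 µM αE254Q, 8 µM αE254N, 1 mM GTP and 40 nM EB3-GFP. The mutants enter the lattice in about the proportions supplied, so no correction for incorporation is needed. We will measure both stock concentrations carefully because the ratio matters. Above 30% αE254Q, growth becomes curved and discontinuous again, while αE254N alone is slow and binds EB3 in segments. Those segments vanish with only 5–10% αE254Q, so an even EB3 signal will not confirm that we have pipetted 20%.

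Measurement. We will obtain plus-end speeds from kymograph slopes and express straightness as end-to-end distance divided by contour length, using filaments of similar length. For nucleation, we will keep the same mutant ratio and count new microtubules per unit area over time in the seedless chambers. Each outcome will be summarized within a day and then across days.

Interpretation. Normal assembly does not show that a lattice has the structure of the native cap, so any later structural measurements will be attributed to the mimic. For the present question, which concerns assembly, the recipe is established, and we will use the 20:80 mixture on all three imaging days.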